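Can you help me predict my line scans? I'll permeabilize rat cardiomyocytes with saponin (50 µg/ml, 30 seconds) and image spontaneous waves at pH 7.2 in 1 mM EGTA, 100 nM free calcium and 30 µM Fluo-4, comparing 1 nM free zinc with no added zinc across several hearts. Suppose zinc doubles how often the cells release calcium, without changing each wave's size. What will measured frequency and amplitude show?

Fluo-4 does fluoresce with zinc, so could the dye be reporting the added metal? Here free zinc is buffered at only 1 nM, against 100 nM calcium at rest and roughly micromolar calcium during a wave. Any zinc-bound dye should mainly add a small, steady background. That might slightly trim normalized amplitude, but it cannot create propagating waves or hide ones this bright, so the event count is unaffected.

Your line scans should show about twice as many waves per minute with zinc, appearing as diagonal bands at half the usual spacing in time, with peak ΔF/F0 about the same as in controls.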